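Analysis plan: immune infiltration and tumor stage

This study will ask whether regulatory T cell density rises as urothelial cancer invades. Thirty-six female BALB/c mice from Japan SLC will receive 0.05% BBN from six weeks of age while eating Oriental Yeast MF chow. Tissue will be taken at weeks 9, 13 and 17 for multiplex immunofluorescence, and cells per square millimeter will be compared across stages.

Tumors will be located before immune cells are counted. These mice predominantly develop invasive renal pelvic or ureteral carcinoma, so staining bladders alone would mostly describe tissue without cancer. Each animal will contribute sections of the bladder, both pelves and both complete ureters, as disease is often unilateral. Densities will be analyzed by site, with the mouse as the unit.

Diet will remain fixed and documented, because purified AIN-93G lacking added alanine nearly abolishes upper tract cancer through week 17 while permitting bladder cancer.

Unscheduled deaths may reach about a third. Since upper tract cancer is their probable main cause, excluding them could remove the most advanced disease. Mice euthanized early or found dead will therefore receive the same histology. Incidence will be bounded by confirmed cases over all mice, and confirmed plus unexaminable cases over all mice.

Transfer of this pattern between facilities is uncertain, so a small pilot with weight and water records will come first. If declining mice have invasive upper tract cancer, upper tract lesions will form the primary analysis.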